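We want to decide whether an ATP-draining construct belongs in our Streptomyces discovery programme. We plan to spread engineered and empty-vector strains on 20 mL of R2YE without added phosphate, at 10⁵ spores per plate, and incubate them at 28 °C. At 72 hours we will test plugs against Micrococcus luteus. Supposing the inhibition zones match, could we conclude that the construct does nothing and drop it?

That depends on whether your control escapes the condition you mean to impose. When a system can provide a treatment for itself, the untreated sample is partly treated, and even a powerful intervention adds little. Structure prediction has a similar trap: AlphaFold 3 can tuck a receptor's own tail into its partner-binding cavity, probably pushing a supposedly partnerless model toward the open shape.

Your construct imitates starvation, and a crowded lawn probably starves on its own. The empty-vector zone would then grow toward the engineered one, and you might discard a useful tool.

So matching zones would not justify dropping it. Dense plating can itself induce antibiotic production, and zones can look equal at 10⁵ spores while some compounds differ tenfold or more. Results are mixed between laboratories, so check this in your strains. Make the main comparison at about 10³ spores per plate, by spreading 100 µL of 10⁴ viable spores per mL, and run 10⁴ and 10⁵ alongside to see whether the control switches on. Before accepting any negative, compare extracts of mycelium and agar by LC-MS on one instrument.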